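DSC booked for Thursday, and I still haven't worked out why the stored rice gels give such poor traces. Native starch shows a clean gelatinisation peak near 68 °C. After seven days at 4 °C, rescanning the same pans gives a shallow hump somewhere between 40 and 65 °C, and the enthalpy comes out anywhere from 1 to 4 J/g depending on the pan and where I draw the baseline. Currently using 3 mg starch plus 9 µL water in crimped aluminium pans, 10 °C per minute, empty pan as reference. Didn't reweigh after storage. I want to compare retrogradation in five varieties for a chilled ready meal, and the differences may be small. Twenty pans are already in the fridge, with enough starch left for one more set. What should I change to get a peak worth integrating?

Use more starch and less water, because 25% gels retrograde slowly. Leaking pans probably add scatter.

1. Reweigh the twenty against their sealed weights. Without those, puncture and dry after scanning to check water content.

2. Prepare the last set with 8 mg starch and 12 µL water in hermetic 40 µL pans, four per variety. Weigh, equilibrate overnight and gelatinise.

3. Store for 7 to 14 days at 4 °C, identically for all varieties, even if that means rebooking. Use Thursday for the existing pans, whose peaks may have grown.

4. Load cold and scan from 5 to 100 °C at 10 °C per minute. Subtract an immediate rescan as your baseline, and integrate between fixed limits per gram of dry starch.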